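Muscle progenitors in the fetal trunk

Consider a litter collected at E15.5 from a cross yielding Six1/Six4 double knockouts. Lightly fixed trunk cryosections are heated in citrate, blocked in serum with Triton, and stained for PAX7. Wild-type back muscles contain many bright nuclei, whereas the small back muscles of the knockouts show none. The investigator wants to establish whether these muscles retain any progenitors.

First establish that the stain can detect mutant cells. Deleting upstream regulators can lower PAX7 per cell, so bright littermates cannot validate a zero. Before blocking, immerse sections in acetone at −20°C for 10 minutes, then air-dry for 10 minutes. Evidence for this treatment is limited, so compare citrate, acetone and both on adjacent mutant muscle sections, with no-primary controls. Apply whichever best reveals specific nuclei to both genotypes. Until sensitivity and independent markers are checked, report only that no positive cells were detected under these conditions.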